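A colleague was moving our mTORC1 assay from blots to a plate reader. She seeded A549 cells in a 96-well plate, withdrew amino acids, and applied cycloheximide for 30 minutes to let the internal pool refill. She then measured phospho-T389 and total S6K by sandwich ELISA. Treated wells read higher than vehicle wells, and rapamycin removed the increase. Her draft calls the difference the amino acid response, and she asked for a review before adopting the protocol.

The readout is suitable, but the treatment may change the cell's restraint on mTORC1 along with its amino acid supply. GATOR1 holds mTORC1 down during starvation, and its subunit NPRL2 appears to need constant replacement. With a half-life of about 15 minutes, the fraction left after t minutes of cycloheximide would be 2^(−t/15). Her wells might retain only a quarter, which could raise the signal by itself.

Rapamycin does not settle this, since it suppresses phosphorylation from either cause. Another translation inhibitor would also halt replacement. A proteasome inhibitor is a poor rescue because it shifts NPRL2 into the nucleus and reduces amino acid recycling.

My main recommendation is to supply the amino acids directly. She should starve the wells for 50 minutes, with dialyzed serum if they need serum, and add a warm, pH-neutral mixture that includes glutamine and restores normal medium concentrations. Serum and glucose should stay constant. After 10 minutes, she should lyse these and mock-treated starved wells and compare their phospho-to-total ratios.

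If she needs the translation block, she should collect drug and vehicle samples at 0, 5, 10, 15 and 30 minutes and measure NPRL2, S6K phosphorylation and intracellular amino acids. Native NPRL2 is hard to detect, so she must validate the antibody on depleted cells or tag the endogenous gene. Its stable partner NPRL3 cannot stand in. Regressing the natural logarithm of loading-normalized NPRL2 on time gives the half-life as −0.693/slope.

She should then seek an interval when amino acids and phosphorylation have risen but NPRL2 has not fallen. Without one, the draft can claim only a response to translation inhibition. Even with one, loss of other unstable inhibitors, such as REDD1, may contribute.

I cannot say how large her bias is. The half-life comes from overexpressed, tagged protein in one cell line, and NPRL2 loss has not been shown to cause the activation.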